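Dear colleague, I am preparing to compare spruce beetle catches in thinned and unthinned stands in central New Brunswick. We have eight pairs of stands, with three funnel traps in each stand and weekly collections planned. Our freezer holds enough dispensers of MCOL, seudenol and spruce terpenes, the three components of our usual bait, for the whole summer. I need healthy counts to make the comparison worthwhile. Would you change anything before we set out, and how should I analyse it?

Keep your usual bait and use it identically in every stand. Reformulation is worthwhile when a lure may differ from what the resident beetles emit. Had you been using the frontalin-based Atlantic product, I would have suggested building a blend from local profiles and testing frontalin's omission, since a matched lure can raise catches severalfold. Your three components already are the eastern blend, so go ahead.

1. Hang traps at least 15 m apart, with consistent heights and distances from stand edges.
2. Service both stands of a pair on the same day, and replace dispensers together.
3. Separate spruce beetles from eastern larch beetles, recording sex and predator numbers.
4. When a sample goes missing, omit that week throughout the pair, then total the counts per stand.
5. Fit count ~ thinning + (1 | pair) with Poisson errors, switching to negative binomial if overdispersed.
6. Test thinning by likelihood ratio and report the catch ratio with its confidence interval.

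Describe the result as a difference in trap catch, since thinning can also alter how odours spread.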